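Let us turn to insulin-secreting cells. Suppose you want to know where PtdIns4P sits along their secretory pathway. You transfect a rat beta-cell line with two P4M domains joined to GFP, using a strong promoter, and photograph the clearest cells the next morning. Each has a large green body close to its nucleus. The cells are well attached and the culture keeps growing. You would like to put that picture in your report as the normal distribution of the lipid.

Before you do, ask whether that body was there before the sensor arrived. A tight binder can withhold a lipid from the proteins that need it. In Toxoplasma, plentiful P4M can produce a convincing false Golgi out of undersized vesicles containing granule cargo, and the parasites grow happily. We cannot assume that beta cells do the same, but you have doubled the binding domain and picked the brightest cells, so you should check.

Your best witness is the cargo. Stain insulin and proinsulin in cells with the sensor, without it, and with a non-binding version. Hide the green channel and score the granules as scattered, clumped or missing. Proinsulin normally concentrates near the Golgi, which is why you need that sensor-free baseline. Extra clumping with the working sensor tells you that it has changed the cell.

Now switch to one domain, expressed weakly, or to a weaker binder. Group cells by total fluorescence, keep the levels at which cargo looks untouched, and identify compartments with a trans-Golgi marker. Those cells belong in your report.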